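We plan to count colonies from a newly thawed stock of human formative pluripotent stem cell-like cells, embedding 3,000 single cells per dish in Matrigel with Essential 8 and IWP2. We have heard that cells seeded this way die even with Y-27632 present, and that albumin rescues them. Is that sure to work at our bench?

Seed with albumin plus Y-27632, but confirm the benefit, because results differ between labs.

1. Supplement Essential 8 with 1% (w/v) human serum albumin, 10 µM Y-27632 and 2 µM IWP2. Sparse embedded cells die despite the inhibitor, and albumin raises survival to roughly what CloneR gives.
2. Prepare three dishes with albumin and three without, so that you test your own stock.
3. Maintain the supplements until counting on day 5, since the known benefit is for that schedule.

Keep albumin as standard unless both sets grow well.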